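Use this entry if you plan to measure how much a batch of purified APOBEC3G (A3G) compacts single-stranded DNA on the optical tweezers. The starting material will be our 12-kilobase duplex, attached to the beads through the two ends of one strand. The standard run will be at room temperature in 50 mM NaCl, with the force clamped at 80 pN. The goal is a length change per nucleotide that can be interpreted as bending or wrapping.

The essential step is to remove the complementary strand. Overstretching alone leaves it attached, and A3G then shortens the tether about ten times more than it shortens a single strand. Tension shared between protein-coupled strands is the probable, though unproven, reason.

1. Capture one duplex and bring it to 50 pN. This tension favors the exonuclease activity of T7 DNA polymerase.
2. Add the polymerase in its reaction buffer without dNTPs, and let it digest the complement. The tether lengthens as it becomes single-stranded.
3. Wash out the enzyme and restore the 50 mM NaCl measurement buffer, so that a buffer change is not mistaken for a protein effect.
4. Confirm that digestion is complete, because leftover complement could inflate the signal. The stretching curve should follow x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), with L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm, and show no overstretching plateau.
5. Record a steady baseline at 80 pN, near 0.60 nm/nt. The coming change is small, so drift matters.
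6. Add 50 nM A3G to approach saturation, and wait for a plateau. Expect one exponential phase from wild type, whereas melted duplex gives two.
7. Subtract the plateau from the baseline and divide by 12,000 to obtain the shortening per nucleotide.
8. If you need low-force compaction, measure it at that force. It is about four times larger at 10 pN, and a rapid release after equilibration at high force misses this. Below about 10 pN, allow for secondary structure, since binding can lengthen the tether there.
9. Record the substrate with every trace. Melted duplex gives usable binding and monomer dissociation rates at 80 pN, but base every statement about bending, wrapping or compaction on the digested tethers.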